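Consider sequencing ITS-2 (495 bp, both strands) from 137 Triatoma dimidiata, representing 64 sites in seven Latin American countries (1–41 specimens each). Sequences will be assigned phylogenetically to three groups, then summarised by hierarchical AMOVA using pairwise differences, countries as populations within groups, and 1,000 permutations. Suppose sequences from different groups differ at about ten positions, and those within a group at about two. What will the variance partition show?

With pairwise differences as the distance, AMOVA variance components follow from the average number of differences between sequences. Two sequences from the same group differ at about two positions, corresponding to a variance of roughly one. Two from different groups differ at about ten, corresponding to a total of roughly five. The among-group component is therefore about four parts in five.

Countries are imperfect populations, since a border can divide one breeding population or enclose several. Pooling distinct sites moves variation into the within-country term, and heavily sampled sites can dominate their country's contribution. However, this mainly redistributes the one unit of variance within groups. To displace the among-group component from first place, within-group differences would need to approach half the between-group differences or more, and here they are only a fifth. Provided a country containing several groups is entered as a separate population in each, the choice of countries should have only a modest effect on the top level.

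The groups are also defined from the same sequences that are being partitioned. That leaves the arithmetic valid as a summary, which is its stated purpose, but it means that the among-group permutation test cannot independently confirm the grouping.

The partition should show roughly 80% of the variation among the three groups, with ΦCT near 0.8. The remaining 20% or so will be divided between countries within groups and individuals within countries, in proportions that these figures do not determine. The among-group permutation P value will probably be small, but the useful result is the description of how strongly the three ITS-2 groups differ.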